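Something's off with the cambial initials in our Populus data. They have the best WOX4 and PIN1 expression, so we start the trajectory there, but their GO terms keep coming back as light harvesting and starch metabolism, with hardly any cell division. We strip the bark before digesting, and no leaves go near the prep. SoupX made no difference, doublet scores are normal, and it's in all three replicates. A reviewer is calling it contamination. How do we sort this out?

My best bet is that these are ray parenchyma, an endpoint, so part of your trajectory may run backward. Poplar rays contain chloroplasts, store starch and can express WOX4, PIN1 and PXY. Reproducibility and your SoupX and doublet results favor a real population. Bark also peels at the cambium, so most initials may have left with it. Rays may not rank highest for these markers in every prep, so check before relabeling.

1. Correlate your clusters with whole transcriptomes of laser captured Populus rays, vessels and fibers, and see whether shared upregulated genes agree. Check ANT, histone H4, CYCB and CDKB separately. Near-absent ANT suggests the initials were lost.

2. Subcluster the suspect cells and see whether WOX4 and photosynthetic transcripts occupy the same cells. If they separate, you have merged populations and may recover your root.

3. Check cortex and phloem markers for residual bark, and consider pith if cut ends were exposed during digestion. Remove any such cells.

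4. Examine fresh sections for chlorophyll fluorescence and iodine-stained starch, then localize two cluster-specific transcripts in situ. Use tangential sections, since ray signal in young xylem can pass for cambium. Signal in rays plus a reference match is your strongest answer to the reviewer.

If they are rays, relabel them as the end of a separate lineage and root the vessel and fiber trajectory in dividing fusiform cells. If those are missing, digest scrapings from the inner bark face too, or state that the trajectory begins with early xylem derivatives.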